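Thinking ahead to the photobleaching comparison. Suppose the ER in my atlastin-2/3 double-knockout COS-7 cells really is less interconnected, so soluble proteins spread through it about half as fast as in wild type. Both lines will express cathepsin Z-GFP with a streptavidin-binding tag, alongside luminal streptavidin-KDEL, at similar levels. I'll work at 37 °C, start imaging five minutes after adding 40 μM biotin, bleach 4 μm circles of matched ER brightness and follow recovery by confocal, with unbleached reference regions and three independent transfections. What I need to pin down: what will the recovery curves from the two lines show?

Let's imagine we get the wrong mobility ratio despite matched brightness and well-behaved reference regions. What could those controls miss? They can't tell us whether cargo is still bound to streptavidin. But 40 μM biotin is a large excess, release typically takes only minutes, and our hook is itself soluble in the lumen. Because diffusion depends only weakly on mass, a bound minority would still move, just somewhat more slowly. To create or erase a twofold difference, we'd need mostly bound cargo in one line and mostly free cargo in the other, which is unlikely with similar expression.

Could export distort recovery instead? Released cargo drains towards the Golgi over minutes to tens of minutes, while a 4 μm circle should refill in roughly seconds. Our reference regions correct that slow loss, provided we bleach ER away from the Golgi and bright exit sites, at comparable early times after biotin.

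So we should see both lines recover substantially, with the knockout rising more slowly and taking roughly twice as long to reach half recovery. The corrected plateaus should be similar if we record long enough, since fewer connections delay refilling without trapping protein, unless some ER is actually disconnected.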